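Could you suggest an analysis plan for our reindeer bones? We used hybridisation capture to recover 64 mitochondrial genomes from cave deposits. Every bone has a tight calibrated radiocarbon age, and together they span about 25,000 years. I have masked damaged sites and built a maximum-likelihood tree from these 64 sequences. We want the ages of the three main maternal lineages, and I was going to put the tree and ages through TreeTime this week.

Your tree contains no outgroup, so its root has to be inferred from the dates. TreeTime would choose it by root-to-tip regression, which treats tips as independent although they share branches. That can misplace the root even under a correct clock, forcing durations that conflict with substitution counts. Expect something like a fifth to two fifths of such analyses to fail diagnostics, against a few percent when the dating fit finds the root. That guide comes from simple simulations unlike your deposits and does not describe date errors, so check your own fit as follows.

1. Express the ages as calendar years increasing towards the present. Multiply per-site branch lengths by the alignment length to get substitutions.

2. Plot root-to-tip distance against date to explore temporal signal. A high R² confirms neither root nor clock.

3. Most importantly, fit root and dates together: `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Treedater or LSD with root search also works. If you need TreeTime, fix the root from that fit or a reliable outgroup, though this workaround is untested.

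4. Run DiagnoDating's posterior predictive check. Simulate substitutions on the dated tree, then compare the mean, variance and maximum of branch lengths, and the internal branches' share of total length, with your observed values. Apply false discovery rate correction.

5. Obtain posterior trees, because point estimates give underdispersed residuals. To approximate them, multiply estimated durations by the rate and run BactDating briefly under a continuous strict clock, fixing the clock and coalescent rates.

6. For each branch with l substitutions, draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. Test qnorm(u) against N(0,1) by Anderson-Darling, and report the median p-value across trees.

7. If a regression-rooted fit fails, compare its root with the joint estimate first. If the joint fit also fails, examine extreme branches and consider rate variation, population structure or weak signal. Passing does not prove the ages correct.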